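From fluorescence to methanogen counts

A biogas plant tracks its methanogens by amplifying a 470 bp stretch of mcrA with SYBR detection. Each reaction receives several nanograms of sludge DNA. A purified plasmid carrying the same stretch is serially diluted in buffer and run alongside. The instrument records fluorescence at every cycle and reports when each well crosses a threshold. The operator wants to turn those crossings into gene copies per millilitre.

A well starting with N copies and growing with fractional efficiency E reaches the threshold amount T when T = N(1 + E)^Cq. Calibration assigns a sample the copy number of a standard crossing at the same cycle. Equating the two, with efficiency treated as constant within each well, gives:

Reported/true = [(1 + E_sample)/(1 + E_standard)]^Cq.

A ratio of just 1.05 therefore compounds to over threefold in 25 cycles. Such a gap can arise because long amplicons may copy poorly when total DNA is scarce, as in diluted plasmid. The calibration slope only describes spacing between dilutions, so it can look normal regardless.

To bring the ratio toward one, supply every well with background DNA. Add a carrier lacking primer sites to the common master mix at 0.05 ng/µL final.

To verify it, note that log10 fluorescence rises by log10(1 + E) per cycle. Estimate each raw curve's baseline, subtract it, and fit four to six exponential cycles. Then E = 10^slope − 1, which should match between plasmid and sludge.

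The carrier effect is unexplained and rests on limited evidence, so test your mix with and without it.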